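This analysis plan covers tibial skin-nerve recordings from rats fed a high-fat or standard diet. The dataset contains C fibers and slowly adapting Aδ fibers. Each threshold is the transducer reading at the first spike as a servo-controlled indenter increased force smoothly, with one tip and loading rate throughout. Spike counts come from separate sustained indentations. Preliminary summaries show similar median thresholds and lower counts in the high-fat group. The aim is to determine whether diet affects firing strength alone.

Similar medians can mislead when thresholds come from von Frey filaments, because widely spaced forces assign the same value to fibers with substantially different sensitivities. Here, force was controlled and read continuously at firing onset. That rounding is absent, so the existing thresholds will be compared directly, without additional measurements.

For each fiber class, we will estimate the ratio of high-fat to standard-diet thresholds with a 95% confidence interval, accounting for fibers sampled from the same rat. Fibers that never fired will be treated as having thresholds above the maximum applied force. For this study, ratios between 0.8 and 1.25 will count as biologically unimportant. Spike counts will be modeled against diet, force and their interaction, allowing for repeated measurements within fibers and animals.

If firing is reduced and the entire threshold interval lies within those bounds, we will conclude that the effect is selectively suprathreshold. An interval wholly outside them will indicate a meaningful threshold change. An interval crossing either bound will be reported as too imprecise to establish preservation.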